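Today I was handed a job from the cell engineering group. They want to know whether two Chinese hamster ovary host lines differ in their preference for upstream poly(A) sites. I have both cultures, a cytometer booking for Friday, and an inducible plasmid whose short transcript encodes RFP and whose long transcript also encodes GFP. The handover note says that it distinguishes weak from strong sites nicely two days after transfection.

I should make piggyBac pools and postpone Friday's booking. My question is about a difference between hosts, and that is what a transient reporter can conceal. The handover note only tells me that the plasmid ranks sites within a line. If both hosts looked alike on Friday, I could not tell whether they really were.

Could I just transfect less DNA? I can't rely on that. Copy number might matter, but so might chromatin or elongation rate, and the cause hasn't been established.

I'll put the cassette between piggyBac repeats, supply rtTA and a marker, and build a version without the upstream site. Each host gets three independent transposase co-transfections per construct. I'll select for about a fortnight, until an unselected culture without transposase stops lighting up on induction. After 48 hours in doxycycline, I'll take median log2(RFP/GFP) in red cells and subtract the host's own control. Higher will mean more upstream cleavage.

The evidence is slim and may not extend to these cells, so I'll also check several native genes by RT-qPCR.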